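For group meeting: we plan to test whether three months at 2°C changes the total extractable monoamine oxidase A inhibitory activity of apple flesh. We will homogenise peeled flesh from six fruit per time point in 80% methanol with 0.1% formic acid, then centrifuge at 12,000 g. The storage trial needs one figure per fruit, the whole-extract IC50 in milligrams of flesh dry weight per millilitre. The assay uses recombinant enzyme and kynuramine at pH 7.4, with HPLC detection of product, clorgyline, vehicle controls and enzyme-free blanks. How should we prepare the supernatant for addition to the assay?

Our supernatant contains enough methanol to disturb the enzyme unless we dilute it heavily, and that could leave the top dose too weak to define an IC50. Evaporating it and redissolving the residue would remove the methanol and much of the formic acid. We would also lose aroma volatiles, but these are trace constituents, and the likelier inhibitors in peeled flesh, its phenolics, stay behind.

Malic acid stays too, and because it declines in cold storage, acidification of the assay could masquerade as a change in inhibition. Flesh with roughly 30 milligrams per gram dry weight would contribute about 2 millimolar at a dose of 10 milligrams per millilitre. In 100 millimolar phosphate, that shifts the pH by around a tenth of a unit or less. It becomes a risk mainly in the concentrated stock, where we can easily correct it.

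Sugars will make the residue syrupy, which might tempt us towards a C18 cleanup. At that same dose, though, they amount to only a few tens of millimolar, unlikely to inhibit appreciably. A cartridge would also discard polar constituents, giving us the potency of a fraction when the trial asks about the whole extract. Nor do we need to strip phenolics to protect the readout. They can quench fluorescence and interfere with peroxidase coupling, but we separate the kynuramine product by HPLC and already have enzyme-free blanks.

So we will evaporate a measured portion of each supernatant under vacuum at no more than about 35°C, then redissolve it on the assay day in 100 millimolar phosphate with a little DMSO, held at 1% or less in every reaction and matched in the vehicle controls. Our one precaution is to bring each stock to pH 7.4 before making it up to volume. We will then dilute it serially, expressing doses as the dry weight of flesh represented by that portion. There is good reason to trust this simple preparation to give comparable figures for each fruit.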